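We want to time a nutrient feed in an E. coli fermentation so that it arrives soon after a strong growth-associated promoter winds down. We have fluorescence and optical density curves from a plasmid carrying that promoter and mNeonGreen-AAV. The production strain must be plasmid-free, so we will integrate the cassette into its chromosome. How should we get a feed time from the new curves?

The feed time depends on having a visible signal, so rebuild the cassette with the slower ASV degradation tag.

Ignoring maturation, fluorescence per cell follows dF/dt = ns − (k + μ)F, where n is copy number, s is synthesis per copy, k is degradation rate and μ is growth rate. It settles at ns/(k + μ). Integration slashes n, so AAV can leave even a strong promoter undetectable. ASV lowers k, yet mNeonGreen is so sensitive to tagging that its half-life is still about an hour.

Results vary between labs, so compare your strain with nonfluorescent cells and an untagged reporter at the same locus. Arrest translation in sensitive cells with chloramphenicol and spectinomycin, and read every ten minutes for three hours. Subtract background and divide by optical density. The halving time of the tagged-to-untagged ratio gives k = ln(2)/half-life. Repeat in each relevant growth phase and confirm a known shutoff.

Then estimate synthesis as dF/dt + (k + μ)F, and schedule the feed from its decline, allowing for maturation delay.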